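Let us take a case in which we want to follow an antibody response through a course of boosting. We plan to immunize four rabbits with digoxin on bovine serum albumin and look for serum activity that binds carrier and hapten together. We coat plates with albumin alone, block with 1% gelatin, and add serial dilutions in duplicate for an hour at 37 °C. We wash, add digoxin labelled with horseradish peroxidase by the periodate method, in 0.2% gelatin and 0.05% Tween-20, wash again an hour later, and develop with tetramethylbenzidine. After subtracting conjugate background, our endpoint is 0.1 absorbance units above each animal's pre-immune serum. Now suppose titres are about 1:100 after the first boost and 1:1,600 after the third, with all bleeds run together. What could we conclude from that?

Colour develops when something in serum holds both the albumin coat and the labelled digoxin. We might wonder whether the conjugate simply sticks, but gelatin and Tween limit that, we subtract its background, and each rabbit's pre-immune serum accounts for ordinary serum stickiness. With all bleeds run together, such sticking would not climb with boosting. Capture through peroxidase would need a rising activity that bound both albumin and an enzyme we never injected, which is unlikely.

We can conclude that serum activity linking carrier and hapten rose about sixteenfold, or four doubling dilutions, between the first and third boosts. That titre describes the serum's total bridging activity, whether carried by single antibodies or complexes.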